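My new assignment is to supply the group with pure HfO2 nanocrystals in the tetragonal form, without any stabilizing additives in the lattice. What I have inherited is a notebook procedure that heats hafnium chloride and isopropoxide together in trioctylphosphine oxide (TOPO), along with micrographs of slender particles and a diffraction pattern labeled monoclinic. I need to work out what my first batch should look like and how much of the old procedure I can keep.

The phase that appears in these patterns depends on how hot the TOPO is when the precursors enter it. A mixture brought up slowly gives monoclinic rods, whereas powder dropped in at 340–390 °C gives tetragonal dots. So I can keep the reagents, but I must change the order. The likely explanation is that skipping the warm-up produces small, rounded crystals whose surface energy favors the tetragonal form. I could try ramping faster, but no adequate rate is known.

I will have 10 g of degassed TOPO stirring hard under argon at 340 °C before any hafnium touches it. My glovebox mixture, 2 mmol of each solid, will go in as a single dose against the gas flow, behind a shield in the hood. I will allow two hours to begin with, then cool to roughly 80 °C for acetone washes.

If the group wants slightly smaller dots, I can move to 390 °C without losing the phase. Diffraction and low-dose TEM will tell me whether I succeeded, though distinguishing tetragonal from cubic will be difficult.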